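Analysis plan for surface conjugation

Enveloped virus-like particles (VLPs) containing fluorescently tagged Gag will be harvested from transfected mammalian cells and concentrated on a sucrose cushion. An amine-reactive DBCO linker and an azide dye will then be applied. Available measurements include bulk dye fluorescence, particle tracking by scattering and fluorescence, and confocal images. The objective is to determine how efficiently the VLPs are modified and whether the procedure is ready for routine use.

The primary endpoint will be double-positive particles divided by all Gag-positive particles, with peaks more than about 200 nm apart scored separately. Bulk fluorescence cannot serve this purpose because extracellular vesicles (EVs) co-purify and may react far more readily. An average of hundreds of dyes per particle can coexist with only about one VLP in twenty being detectably labelled. Evidence for this is limited to one production system, so we will test our own as follows.

We will calculate the EV fraction, f = 1 − VLPs/total, and mean dyes per particle, M, corrected with a DBCO-free reaction. EVs from mock transfections will be labelled at matching EV concentration, culture history and reaction conditions to give their loading, E. Assuming that they represent co-produced EVs, VLP loading is (M − fE)/(1 − f), reported with propagated replicate errors.

We will also compare spot brightness between populations, since apparently negative VLPs may hold tens of dyes. If VLP loading is indistinguishable from zero and dye appears mainly away from Gag, the procedure will not be adopted for VLPs.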